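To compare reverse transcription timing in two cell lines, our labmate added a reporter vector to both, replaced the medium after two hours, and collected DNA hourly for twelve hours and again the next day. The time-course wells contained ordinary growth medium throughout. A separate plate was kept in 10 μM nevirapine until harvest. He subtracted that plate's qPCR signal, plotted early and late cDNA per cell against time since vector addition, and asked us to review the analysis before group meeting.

His analysis can go ahead as it stands. Seeing nevirapine and a medium change in a timing experiment is a reason to check which wells received the drug. When cells spend several hours in a high dose and are then moved to fresh medium, cDNA synthesis may remain slow. Counting from that change would mix recovery from treatment with the normal pace of reverse transcription, and a separate recovery time course would be needed.

Here, the cells that supply the curves never met the inhibitor. Their medium change simply removed unbound vector. The treated plate stayed treated and serves only to estimate background, such as plasmid DNA carried in with the vector. No culture is being asked to resume synthesis, so there is no reason to add a recovery lag or test extra washes.

He should keep vector addition as time zero, subtract each line's own background, and compare the onset, slope and plateau of early and late products across replicates. The timing he reports includes vector entry as well as synthesis.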